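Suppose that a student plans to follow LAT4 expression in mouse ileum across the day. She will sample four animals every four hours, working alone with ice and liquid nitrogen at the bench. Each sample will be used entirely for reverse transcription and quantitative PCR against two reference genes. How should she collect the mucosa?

Any harvest that leaves a target among active enzymes invites continued breakdown, so that less is measured than the animal contained. LAT4 protein is a case in point. Scraping can spoil it for blotting, probably by exposing broken cells to digestive proteases, and the slower recovery of washed villi with cold EDTA is then preferable.

That failure concerns a fragile protein, however, and this student is measuring transcripts. Proteases do not cut RNA, and promptly frozen scrapings are an established source of it. She should use the ordinary method: open and rinse the ileum, scrape the mucosa with a chilled slide, and snap-freeze it. She can store the tubes at −80°C and homogenise each sample directly in RNA extraction reagent.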